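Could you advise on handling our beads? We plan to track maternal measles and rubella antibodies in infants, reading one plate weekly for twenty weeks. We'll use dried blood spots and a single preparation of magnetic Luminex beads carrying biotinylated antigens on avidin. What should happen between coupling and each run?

Your last plate depends on protein prepared months earlier, and chemical decay can continue in a refrigerator. Concentrated oxygen-bound haemoglobin can lose binding to a partner after one cold night in plain buffer, probably by oxidising itself.

Your chemistry may differ, but weeks at 4°C can shift bead signals either way, particularly with biotinylated antigens, probably because they are unstable. Maternal antibody would then seem to disappear too quickly or too slowly.

Fortunately, even avidin-captured antigens tolerate one freeze-thaw in ordinary bead storage buffer. Immediately after blocking, freeze twenty single-use aliquots per bead region, plus spares, at −80°C. Allow 60,000 beads in each for a 96-well plate. Keep one set refrigerated for a next-day comparison, in which serum titrations should overlap. Thaw each aliquot only once and, since long-term evidence is thin, chart freshly thawed control serum for each antigen weekly.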